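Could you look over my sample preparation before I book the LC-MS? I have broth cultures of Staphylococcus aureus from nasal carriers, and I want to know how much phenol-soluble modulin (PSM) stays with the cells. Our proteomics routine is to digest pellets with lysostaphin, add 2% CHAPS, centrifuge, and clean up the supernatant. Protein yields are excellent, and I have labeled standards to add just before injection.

Drop the digestion. Lysing before CHAPS extraction recovers less PSM than washing intact cells with CHAPS, possibly because released proteins or lipids carry peptide into the debris. Standards added afterward cannot correct that loss.

Vortex each intact pellet from 5 ml of culture in 300 µl of 6 M guanidine hydrochloride for 10 minutes. Spin at 20,000g for 5 minutes, add your standards to the supernatant, and desalt. Report extractable surface PSM, and never label a cleared lysate "total."

Evidence for the loss is limited, so gauge its size by preparing one pellet's halves both ways.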